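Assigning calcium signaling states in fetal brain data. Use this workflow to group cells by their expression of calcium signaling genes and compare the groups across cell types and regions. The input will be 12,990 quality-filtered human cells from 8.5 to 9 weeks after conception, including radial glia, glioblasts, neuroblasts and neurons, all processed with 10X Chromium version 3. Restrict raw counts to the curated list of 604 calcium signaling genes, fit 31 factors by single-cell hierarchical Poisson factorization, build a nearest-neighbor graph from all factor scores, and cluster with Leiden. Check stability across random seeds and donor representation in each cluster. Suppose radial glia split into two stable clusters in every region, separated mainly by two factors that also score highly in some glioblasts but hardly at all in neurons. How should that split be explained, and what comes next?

Reading clusters from a restricted gene list as signaling states assumes that those genes vary mainly because of signaling. That is more defensible in postmitotic cells than in fetal progenitors. Radial glia and some glioblasts divide, and calmodulins, kinases and other calcium-associated genes vary with the cell cycle. Omitting canonical cycle markers hides the identity of this variation without removing it. A split repeated in every region, shared with glioblasts and absent from neurons fits proliferation closely, and would pass both seed and donor checks.

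Library size could also influence factor scores, but depth alone would be less likely to produce two factors confined to proliferative cell types.

The likeliest explanation is therefore cycling versus G1 or quiescent radial glia, with the two factors plausibly representing S and G2/M. Next, score cell cycle phase from the full transcriptome and compare both factors with PCNA, MCM genes, TOP2A, MKI67 and total counts. If they track phase, drop them, rebuild the graph and recluster, or compare cells within a phase. Only a split that persists should be proposed as a distinct calcium signaling state, with calcium imaging needed to establish a functional difference.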